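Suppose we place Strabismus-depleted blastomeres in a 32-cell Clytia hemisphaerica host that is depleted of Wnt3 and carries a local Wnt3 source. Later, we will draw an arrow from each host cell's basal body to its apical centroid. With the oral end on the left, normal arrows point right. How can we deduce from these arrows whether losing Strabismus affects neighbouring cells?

Start with what turns the arrows. Away from the source, Strabismus knockdown reverses only aboral neighbours, so arrows to the graft's right point left. A protruding graft, even without knockdown, becomes an aboral pole and draws arrows towards itself, so those on its right also point left. Reversal there therefore cannot identify the cause.

Flush control grafts leave polarity normal, so excluding protrusions removes the second cause. Accordingly, classify shape first from actin side views, then compare flush grafts far from the source with controls lacking only the Strabismus knockdown.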